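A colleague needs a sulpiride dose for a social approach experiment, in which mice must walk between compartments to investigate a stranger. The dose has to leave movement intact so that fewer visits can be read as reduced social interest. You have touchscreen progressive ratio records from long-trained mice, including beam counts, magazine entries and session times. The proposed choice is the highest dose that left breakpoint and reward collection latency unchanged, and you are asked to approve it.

Well-practised, cued actions can remain normal under a dopamine antagonist that is already suppressing spontaneous movement. Reward collection is practised, whereas walking over to a stranger is spontaneous. The proposed dose could therefore cut movement by something like a quarter and create an apparent social deficit. Work through these checks before approving it.

1. Write down separate expectations for task performance and activity. At borderline exposure, expect stable performance with reduced activity. Base the dose decision chiefly on activity.

2. Calculate counts per minute for the front beam, rear beam and magazine separately, since sessions end when mice give up. Compare them with vehicle sessions run for this drug, because baselines drift between experiments.

3. If rates fall while breakpoint holds, record the dose as active and withhold approval. Anyone seeking a breakpoint effect should try a longer delay before a larger dose. Sulpiride enters the brain poorly, so a dose cleared at one delay is not cleared at another.

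4. Where breakpoint changes, locate the activity change. An effect limited to the screen end points to task engagement. Lower rates everywhere point to general motor suppression, which would confound social visits.

5. Check the interpretation with another D2 antagonist, such as raclopride, given its own vehicle sessions. Do not fill gaps with lever-task effect sizes, which are often larger.

6. Pilot the candidate dose against vehicle in the empty social apparatus, at the intended delay, and measure distance travelled. This matters because the pattern rests on little evidence, its explanation by training is untested, and activity does not always change first. It needs establishing again with less training, greater effort or other drug classes.

Approve a dose only when directly measured movement is acceptably close to vehicle. A reduction does not prove action in the brain, but it confounds the social test whatever its origin.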